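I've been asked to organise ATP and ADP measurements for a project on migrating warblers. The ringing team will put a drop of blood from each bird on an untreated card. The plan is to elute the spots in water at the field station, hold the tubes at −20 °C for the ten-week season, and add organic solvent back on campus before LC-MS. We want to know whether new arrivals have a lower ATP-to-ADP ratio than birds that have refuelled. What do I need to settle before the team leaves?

The ten weeks in water need attention first. My instinct is to allow only for decay, but NAD+ in water eluates of human blood from untreated cards reads some 1.5 to nearly 3 times higher after a couple of months at −20 °C. I suspect enzymes that outlast drying. ATP and ADP in warbler blood might rise, fall or hold steady, and unequal changes would distort the ratio. I need a pilot that can detect movement either way.

1. I'll obtain blood from a few birds, extract some fresh, and spot the rest on our field cards. The fresh extract will reveal any change caused by the card procedure itself.

2. I'll elute the spots and analyse one portion of each eluate straight away as my storage reference.

3. I'll divide the remainder, freezing half in water and half with two volumes of acetonitrile, which makes 67%. This prevents the NAD+ rise in human eluates, so it is the first remedy to try. It has to earn its place here, though, since NMN from untreated cards reads even lower in acetonitrile than in water.

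4. After ten weeks at −20 °C, I'll calculate 100 × stored reading / immediate reading for ATP and ADP separately. Both must fall within 85–115%. I'll also inspect the ratio, as opposite shifts within those limits could still matter.

5. I'll adopt only a condition that passes. If neither does, I'll arrange prompt analysis or test another method, and a −80 °C freezer would get the same test.

Any tubes stored under a failing condition would need replacing from spare spots with validated storage, or by new sampling. I won't rely on late solvent or a correction factor to rescue them. Since these birds are unlikely to be caught twice, I'm scheduling the pilot to finish before the first net goes up.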